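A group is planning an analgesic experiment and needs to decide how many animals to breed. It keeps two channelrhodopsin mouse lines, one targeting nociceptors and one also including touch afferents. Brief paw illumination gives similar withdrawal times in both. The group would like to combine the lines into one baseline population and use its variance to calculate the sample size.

Pooling assumes that the lines respond alike, so consider what produces a latency.

Suppose withdrawal follows a delay d after light reaches an effective threshold θ, which varies between trials. A square pulse above θ crosses it immediately, so latency is approximately d. Much of the variation in θ is invisible.

Now let intensity rise as I(t) = Imax × t/T. Latency becomes approximately θT/Imax + d. A shallow slope thus stretches threshold differences into time differences, and threshold fluctuations into within-animal scatter. This simplified model omits opsin desensitization and circuit interactions, but shows why both typical latency and variability need measuring under both waveforms.

Set T = 15 s, and pilot a common Imax giving withdrawal near 1–2 s in the faster line. Collect seven or more ramps per mouse, counterbalanced with pulses. Calculate each animal's median and SD/mean, and report nonresponses as censored.

If either measure separates the lines, size their experiments separately, using the intended waveform and counting mice as replicates. Evidence for ramps is thin, so measure the separation before budgeting for it.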